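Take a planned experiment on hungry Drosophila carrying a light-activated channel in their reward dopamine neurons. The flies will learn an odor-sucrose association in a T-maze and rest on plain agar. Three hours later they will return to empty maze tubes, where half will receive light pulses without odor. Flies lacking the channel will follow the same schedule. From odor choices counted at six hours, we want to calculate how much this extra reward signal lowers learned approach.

Begin with what can change the counts between training and testing. When the intervening treatment is sucrose itself, location matters: hungry Canton-S flies lose learned approach after eating it in an odor-free agar vial, but not after eating it in maze tubes. Here the tubes are empty and the treatment is direct activation of reward dopamine neurons. That does weaken the response in fruit flies held in the maze, so the planned apparatus is suitable.

1. Each test yields R flies choosing the rewarded odor and U choosing the other. The fraction choosing correctly is p = R/(R + U).

2. Indifference gives p = 1/2. To put indifference at zero and perfect approach at one, take 2p − 1, which equals (R − U)/(R + U).

3. An innate liking for one odor raises this score when that odor is rewarded and lowers it when the other is. Average two groups trained with opposite odors rewarded to balance the bias. That average is one replicate. Aim for ten per condition.

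4. Among channel-bearing flies, let A be the mean score without light minus the mean score with light. Both sets share the same transfers and delay, so A reflects neuronal activation plus any effect of illumination itself.

5. Let B be the same difference among flies lacking the channel. It estimates the effect of illumination alone.

6. The reduction attributable to activation is therefore A − B. With four independent conditions, its standard error is the square root of the sum of the four squared standard errors of the means.

A positive difference means that activation reduced expression of the memory. Deliver the light in the maze tubes as planned, test at six hours, and report A − B with its confidence interval.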